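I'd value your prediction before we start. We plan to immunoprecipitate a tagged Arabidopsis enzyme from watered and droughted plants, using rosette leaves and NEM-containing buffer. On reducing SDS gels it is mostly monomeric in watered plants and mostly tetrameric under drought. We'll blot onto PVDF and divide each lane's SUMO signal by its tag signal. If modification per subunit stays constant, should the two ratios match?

Your groups differ in how the protein is assembled, as well as in treatment. Whenever amount is judged by binding, tighter packing can cover the recognised site, and the group with more covering reads too low. Neuroscientists meet something similar in fixed brain, where astrocytes expressing GFP can stain feebly beside bright neurons. Fixation probably masks the antibody's sites, and heating the sections improves detection.

Your droughted sample is the one at risk. If the tetramer displays its tag but encloses SUMO, its ratio will fall, and you might report that drought removes SUMO. The direct evidence is limited to animal kinases, so treat this as a possibility to check in your enzyme.

Don't count on matching ratios until both samples are monomeric, because oligomers that resist SDS can selectively hide modifications on the blot itself. Split each immunoprecipitate and prepare one portion normally. Incubate the others in reducing 2× SDS loading buffer, with 5, 15, 30 and 60 minutes at 95°C as a first trial. Go cooler and longer if the protein fragments or aggregates. Apply to both groups the mildest condition that recovers nearly all tetramer as monomer, and probe beside the normal portions and a SUMO-positive control. A drought ratio that climbs after dissociation would point to masking.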